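# Locating a small spectral image within a stained slide

When a clustered infrared image is searched for within a clustered H&E scan, plain mutual information (MI) tends to peak in large background areas.

MI ignores what labels mean, so tissue lying on glass can count as agreement even when background has its own class. This permits false matches, but why background wins is not established.

For small regions, combine clustering, restricted mutual information (RMI), and coarse-to-fine search. For lung regions of about 320×180 pixels, expect to place roughly four in five correctly, against a third when matching binary tissue masks by mean squares. RMI, which penalizes tissue–background pairings, is workable but not proven better than plain MI by itself.

1. Resize the H&E image to the infrared pixel size.

2. Label background 0 in both images. One way is to mark H&E pixels close to the glass color and threshold the integrated absorbance of raw spectra. Do this before resonance Mie scattering correction, which makes background look strongly absorbing.

3. Cluster the tissue with k-means++, starting with eight spectral and ten stain clusters.

4. For each candidate placement, compute MI including background. Let b be the fraction of pixels that are background in both images, and m the fraction that are background in exactly one. Then calculate:

   RMI = MI + m·log(1−α) + b·log(1 + αm/b).

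   Use α = 0.25; values from 0.2 to 0.4 work. Keep one logarithm base throughout, and set the last term to zero when b = 0.

5. Maximize RMI. When exhaustive search is too slow, as with rotation, score a coarse grid and repeatedly halve the spacing around high scorers. Take each parameter's initial spacing from the peak width when registering the small image against itself. If orientation and scale roughly match, limit rotation to ±30° and scale to 0.8–1.2.

This works for same-section images of colon, lung, and bladder. It also works for coherent anti-Stokes Raman images of lung, scaled during registration, even without systematically identified spectral background. Performance with serial sections, nonlinear deformation, or other stains is not established.

Standard registration tools can be expected to suffice for entire slides. For whole microarray cores, binary masks with mean squares and an evolutionary optimizer do nearly as well as this procedure.

To check, register a few known regions at α = 0 (plain MI) and 0.25, changing nothing else. If RMI succeeds, keep it. If only RMI fails, inspect the background masks. If both fail, score the true position: search more finely if it beats the returned one; otherwise revisit masks, clusters, or region size. Without known positions, use 0.25.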